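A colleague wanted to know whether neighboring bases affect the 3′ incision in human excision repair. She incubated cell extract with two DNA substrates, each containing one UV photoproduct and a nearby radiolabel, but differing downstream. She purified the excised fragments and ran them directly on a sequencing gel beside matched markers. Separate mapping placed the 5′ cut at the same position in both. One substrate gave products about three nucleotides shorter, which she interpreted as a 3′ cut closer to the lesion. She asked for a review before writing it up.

Her interpretation is sound. A three-nucleotide shortening that depends on downstream sequence would deserve suspicion in an amplified XR-seq library. There, KAPA HiFi can copy fragments lacking a 3′ adapter by extending a primer bound to adapter-like insert bases. Software then trims those bases away, and the cut seems closer to the damage than it was. Such libraries need their genomic flanks checked by read length, with matching reads removed if they are enriched.

She, however, ran the excised molecules directly on a gel. No primer, amplification or trimming stood between the incision and the band, so that artifact has no way to occur. There is no reason to exclude either substrate because of its downstream bases.

She should proceed in the ordinary way, sizing the bands against the markers and counting from the mapped 5′ end to locate each 3′ end. She can then express each band as a fraction of the excision signal in its lane and report the shift for these two substrates.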